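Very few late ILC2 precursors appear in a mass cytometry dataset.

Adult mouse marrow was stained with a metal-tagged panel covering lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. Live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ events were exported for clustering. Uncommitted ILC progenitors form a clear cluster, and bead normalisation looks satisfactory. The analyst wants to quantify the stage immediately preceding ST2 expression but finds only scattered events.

Repeat the export without the α4β7 requirement. Cells lose much of this integrin as IL17RB rises, whichever instrument measures them, and clustering cannot recover events removed beforehand. From all live Lin⁻ CD127⁺ CD135⁻ singlets, count late committed precursors as ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺. Do not label a cluster uncommitted merely because it has IL18Rα, which fades only after ST2 arrives. Verify that the recovered cells have less α4β7 than PD-1⁺ IL17RB⁻ progenitors. The proportion lost to the old filter is not well established, so measure it by backgating.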